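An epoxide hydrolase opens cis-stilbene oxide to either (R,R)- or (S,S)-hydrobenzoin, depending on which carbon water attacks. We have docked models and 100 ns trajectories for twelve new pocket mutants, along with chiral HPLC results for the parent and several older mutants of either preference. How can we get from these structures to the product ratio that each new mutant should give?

The HPLC peaks record two competing rates. When binding poses interconvert quickly, each rate is proportional to exp(−E/RT), where E approximates that route's transition-state free energy. With ΔΔE = E(unwanted) − E(wanted), the product ratio is r = exp(ΔΔE/RT). Hence ee = (r − 1)/(r + 1) = tanh(ΔΔE/2RT).

Substituting a ratio of attack-ready trajectory frames assumes that the remaining climb costs the same on both routes. Phenyl groups undermine that assumption. Simulated water stops about 2.8 Å from carbon, while transition states reach about 2.4 Å, where new clashes and ring conjugation matter. Counts can therefore do no better than chance, however long the trajectory.

So calculate E directly. Cut a 300–350 atom active-site cluster, cap cut bonds and fix selected boundary atoms. Optimize the reactant and both transition states with B3LYP-D3(BJ)/6-31G(d,p). Add zero-point and SMD (dielectric constant 4) corrections from that level to 6-311+G(2d,2p) single-point energies.

Support for this approach is limited, so first reproduce the older mutants' opposite preferences. Then favor large positive gaps with accessible barriers, trusting the sign more than the exact ee.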